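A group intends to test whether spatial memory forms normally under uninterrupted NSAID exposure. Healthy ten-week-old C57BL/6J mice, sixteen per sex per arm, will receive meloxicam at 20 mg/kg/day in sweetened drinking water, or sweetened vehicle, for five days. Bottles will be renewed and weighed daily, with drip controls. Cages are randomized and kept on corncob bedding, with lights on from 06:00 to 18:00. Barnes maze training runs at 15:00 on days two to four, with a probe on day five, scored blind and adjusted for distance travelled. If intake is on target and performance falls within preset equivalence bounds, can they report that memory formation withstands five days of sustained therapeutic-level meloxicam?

Daily bottle weights can show that a cage consumed its 20 mg/kg/day, but they cannot show when. Treating a daily meloxicam dose as continuous cover works in humans and dogs, where the half-life is roughly a day. Mice clear the drug with a half-life of a few hours at most, so their blood levels follow recent drinking, and they drink mostly in the dark.

Training at 15:00 comes nine hours after lights on. Several half-lives may have passed since the last substantial intake, and the first three hours of consolidation also fall before nocturnal drinking resumes. The mice would thus be learning near their daily trough. The dose is generous and sweetener may encourage some daytime sipping, so levels are not certain to be subtherapeutic, but nothing measured here would show that they were adequate. Normal performance could simply mean that memories formed while cyclooxygenase activity had recovered.

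Other concerns are reasonably covered. Drip controls and weighing would expose leakage or refusal, and daily renewal limits degradation. The sweetened vehicle matches the sweetener exposure, blinding protects the scoring, and distance travelled addresses gross differences in activity. Corncob bedding is common to both arms. Preset equivalence bounds make a finding of similar performance meaningful, but they cannot establish the exposure under which it occurred. Moving training into the dark would improve coverage during learning while still leaving a possible daily gap in a claim about uninterrupted treatment.

As designed, the result would support only equivalent performance during five days of meloxicam in drinking water. Before running the maze, the group should measure plasma meloxicam in satellite mice of both sexes late in the light phase, on days two and five, against a therapeutic threshold fixed in advance. If the troughs clear it, they can proceed and make the stronger claim. If not, they should switch to continuous delivery, such as a minipump, that meets the same threshold.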